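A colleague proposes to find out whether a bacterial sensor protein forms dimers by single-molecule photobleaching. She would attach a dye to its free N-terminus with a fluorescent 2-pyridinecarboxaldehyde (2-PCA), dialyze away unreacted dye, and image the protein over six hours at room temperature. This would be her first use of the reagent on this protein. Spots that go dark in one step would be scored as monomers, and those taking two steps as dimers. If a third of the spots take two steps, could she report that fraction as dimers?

She first needs to know how many dyes each chain carries. A monomer with two dyes bleaches in two steps, just as a dimer with one dye per chain does.

Dialysis does not guarantee a single dye. It removes surplus 2-PCA labels from RNase A and myoglobin, but on CjX183-D, a cytochrome without lysines, about a quarter to two-thirds of molecules remain doubly labeled. Her sensor protein could go either way, and persistent extras would create false dimers. An average dye-to-protein ratio would not settle this, since bare chains can offset doubly labeled ones.

I recommend the following before any imaging.

1. Label a small portion at 50 µM protein with 100 equivalents of the dye reagent, at pH 7.5 and 37 °C for 23 hours.
2. Measure intact masses under denaturing conditions, so that individual chains are counted.
3. Dialyze at 4 °C for 24 hours and measure again. Judge selectivity now, sorting chains by number of dyes and including adducts 18 Da heavier than the expected dehydrated forms.
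4. Dialyze for six more hours at room temperature and take a final spectrum.

The last measurement addresses the opposite error, in which incomplete labeling or dye loss makes true dimers bleach in one step. Both yield and retention depend on the pairing of protein and reagent. Even before dialysis, 2-PCAs label only about half of myoglobin, against roughly nine-tenths of RNase A.

If multiple dyes persist after the cold step, or too few chains stay labeled, she should run the same test on dye versions of other reagents. Candidates include different 2-PCAs, a triazolecarbaldehyde, an oxazoline and 2-ethynylbenzaldehyde. All can overlabel, and the last two modify lysine. If ethynylbenzaldehyde overlabels, 10 equivalents can give single labeling at a cost in conversion.

Once a reagent leaves no extras and enough single dye, she should begin imaging and correct her dimer estimate for the unlabeled fraction.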